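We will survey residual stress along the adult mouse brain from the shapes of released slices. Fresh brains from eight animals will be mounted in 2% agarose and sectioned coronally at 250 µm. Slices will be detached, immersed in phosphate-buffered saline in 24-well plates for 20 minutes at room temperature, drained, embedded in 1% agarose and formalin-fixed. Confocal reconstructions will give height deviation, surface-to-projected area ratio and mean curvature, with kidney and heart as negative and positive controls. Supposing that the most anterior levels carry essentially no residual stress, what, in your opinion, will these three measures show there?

A released slice warps when its parts have mismatched resting dimensions. Cutting removes the surrounding tissue that held them in place, and the sheet bends or buckles to relieve the mismatch. Embedding and fixation then preserve that shape. Without stored stress, a slice has no internal reason to leave the plane in which it was cut.

Because these slices are thin and soft, it is reasonable to ask whether buoyancy could bend them anyway. Brain is only about 3 to 4% denser than saline, so buoyancy cancels nearly all its weight, leaving a downward load of roughly 0.1 Pa on a 250 µm slice. To create curvature, that load would have to be uneven or act across an unsupported span. Here it is almost uniform, and the slice settles onto a flat well bottom that supports it throughout. If anything, the remaining weight favours flatness, so it will not give an unstressed slice a false warp.

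The most anterior slices should therefore be essentially flat, with height deviation near zero, a surface-to-projected area ratio close to 1, and mean curvature near zero. Cutting marks, handling and reconstruction noise will leave small residual values, with the area ratio slightly above 1 because any roughness adds surface. All three measures should resemble those of the kidney controls and fall well below those of the heart.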